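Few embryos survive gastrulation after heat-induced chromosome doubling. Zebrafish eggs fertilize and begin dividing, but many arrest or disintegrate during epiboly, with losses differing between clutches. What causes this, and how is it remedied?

The likeliest cause is damage from the heat pulse itself, and the first remedy I'd try is changing its timing. Heat disturbs centrosomes, spindles and the egg's cytoskeleton, leaving some embryos with abnormal chromosome sets or patches without nuclei. Early cleavage lacks effective checkpoints, so these embryos keep dividing and only fail once they depend on their own genomes.

If you shock at the usual 13 or 22 minutes after fertilization, try two minutes at 42 °C starting at 18 minutes. Embryos tend to tolerate heat best in the brief gap after the pronuclei fuse and before mitosis begins, and the usual times fall on either side of it. Hold eggs at 28 °C, time from water activation and move them between baths in a mesh basket, checking the temperature beside the eggs. Keep embryos that pause at either one or two cells, then resume dividing one cycle behind controls, and discard those with fragmented or very unequal cells or acellular patches. Expect substantial losses even with good timing.

Egg quality comes next and probably explains much of the variation between clutches. Use well-fed females rested for at least two to three weeks, fertilize immediately after squeezing and reject watery clutches or those with opaque eggs.

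If you use UV-treated sperm, incomplete inactivation can also leave damaging paternal chromosome fragments. Irradiate a thin layer on ice and titrate the dose using pigmented males and golden females, aiming for good fertilization with no darkly pigmented offspring or patches. Maternal recessive lethals mostly act later, and undoubled haploids normally complete epiboly, so neither explains these losses well.

To separate the causes, split each of three or four clutches into untreated controls, unshocked UV-sperm haploids if applicable, and shocks at your current time and 18 minutes. Score at 6, 10 and 24 hours. Losses in every group implicate the eggs or medium, early haploid death implicates the sperm treatment, and losses only after heating implicate the shock. The best time can shift between labs, so if both timings fail, compare two-minute steps from 14 to 24 minutes at 41.5 and 42 °C. For gynogenesis, early pressure is a good fallback, provided partial heterozygosity is acceptable.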